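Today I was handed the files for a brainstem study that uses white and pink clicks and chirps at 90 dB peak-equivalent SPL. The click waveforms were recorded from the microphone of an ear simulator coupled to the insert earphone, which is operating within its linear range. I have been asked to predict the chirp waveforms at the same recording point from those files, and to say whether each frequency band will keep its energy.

My first thought is to delay each frequency and add everything back together. I know that this can mislead for brainstem responses to loud sounds. There, low frequencies also excite the cochlear base, and a chirp seems to reduce the basal response by separating them from the highs, especially with pink spectra.

But these files are sound pressure at a simulator's microphone. There is no cochlea or nerve in the path, and the system is linear, so changing the phase of one frequency cannot alter the magnitude of another. The ordinary calculation is right.

I will take the Fourier transform of each recorded click, padding it enough to hold the sweep. I will multiply it by exp(iφ(f)), where φ(f) is the phase difference between the digital chirp and its matched click, and transform back. That gives the predicted chirp. Every band keeps its energy, for pink as for white, although peak pressure will fall as the waveform spreads out. One chirp recording in the simulator will confirm the playback settings, and I have no need of masking noise.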